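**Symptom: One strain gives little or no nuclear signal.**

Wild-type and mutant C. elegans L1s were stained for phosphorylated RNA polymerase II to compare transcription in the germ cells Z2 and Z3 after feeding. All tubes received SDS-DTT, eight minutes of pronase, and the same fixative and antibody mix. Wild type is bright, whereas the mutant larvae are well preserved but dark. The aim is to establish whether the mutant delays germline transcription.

**Likely cause:** If somatic nuclei are also dark, suspect that antibody never entered. Pronase requirements range from 7 to 30 minutes among strains with no known cuticle abnormality, and genotype does not predict them.

**Remedy:** Repeat the preparation, stopping each digestion by appearance. Extending all tubes equally risks destroying the faster strain.

1. Match the pellets, keeping them at or below 40 µL.
2. During digestion and needle passage, check 1–2 µL per tube under a dissecting microscope every few minutes.
3. When fragments and single cells, which resemble dust at 100×, first become more numerous, add 900 µL L-15 with fetal bovine serum to that tube's 100 µL digest. Cells should still lie beside their neighbors.
4. Log the time, wash twice, and fix.

**Verification:** Require somatic staining before scoring germ cells as negative. The effect of timing on signal has not been systematically tested, so check whether germ-to-soma ratios follow digestion time within a strain.

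**If larvae remain intact at 30 minutes:** Record absent staining as a failed preparation, and try an independently constructed strain.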